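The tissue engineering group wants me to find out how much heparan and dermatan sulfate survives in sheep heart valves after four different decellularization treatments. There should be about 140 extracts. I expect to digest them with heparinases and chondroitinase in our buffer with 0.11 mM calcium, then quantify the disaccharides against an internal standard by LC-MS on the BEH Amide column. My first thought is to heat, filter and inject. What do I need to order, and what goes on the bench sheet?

My first thought leaves out EDTA, and that matters most. I would naturally skip it, since the heat kills the enzymes and I try to keep nonvolatile salts out of the source. But an amide column fed calcium-containing digests loses its separation relatively quickly without EDTA, and holds it when EDTA is there. I am relying on what has been seen at the bench, with no matched test behind it, and that is enough for so cheap a step. If peaks began to overlap partway through, I could mistake integration errors for differences between treatments.

Could the filter do the same job? It could not, because calcium ions are far too small for a 30 kDa membrane to retain. Could I leave calcium out of the buffer? That would help only if free calcium is what harms the column. The other candidate explanation is that EDTA strips or masks metals in the flow path that grab anionic sugars. Adding EDTA serves me either way.

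Next I have to pick the plate. A good recovery figure tells me nothing about what the plate adds to the sample. Polyethersulfone and polypropylene put a lot of PEG-like polymer into water/acetonitrile, and PEG can cut electrospray signal, which I cannot spare in heavily stripped valves. My digests will be aqueous when filtered, but leaching under that condition is untested, so I will not count on it being lower. Cellulose runs clean and returns almost all the internal standard.

I will order EDTA and Millipore MSUN03010 plates today, and the bench sheet will read as follows.

1. Bring each finished digest to 2.5 mM EDTA.
2. Incubate it at 95 °C for 10 minutes.
3. Clarify it at 3364 × g for 5 minutes.
4. Filter the supernatant through the 30 kDa cellulose plate, using that spin again.
5. Add an equal volume of acetonitrile to the filtrate in glass, mix and inject.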